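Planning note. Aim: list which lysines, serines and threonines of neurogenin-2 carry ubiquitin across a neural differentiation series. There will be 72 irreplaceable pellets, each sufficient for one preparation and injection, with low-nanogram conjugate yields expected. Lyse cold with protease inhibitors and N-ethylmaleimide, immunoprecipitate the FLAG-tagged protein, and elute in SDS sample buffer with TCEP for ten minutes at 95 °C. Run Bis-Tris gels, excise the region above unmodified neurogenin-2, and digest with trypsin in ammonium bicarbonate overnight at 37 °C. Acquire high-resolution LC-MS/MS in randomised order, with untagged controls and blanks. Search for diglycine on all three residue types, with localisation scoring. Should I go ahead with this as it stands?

Your instrument will register a 114 Da remnant that is still attached to a peptide at injection. A site will look unmodified both when it never carried ubiquitin and when it lost the modification during preparation.

False positives are fairly well covered. N-ethylmaleimide avoids the iodoacetamide adduct that mimics diglycine, untagged controls and blanks address background and carryover, and localisation scoring helps distinguish neighbouring residues. NEDD8 and ISG15 leave the same remnant, but are probably minor contributors here.

Losses are more troubling because they depend on the residue. Lysine holds ubiquitin through a stable isopeptide bond, whereas serine and threonine hold it through esters, which hydrolyse faster as temperature and pH rise. TCEP is not a particular threat to these esters, and the near-neutral Bis-Tris gel helps. However, heating to 95 °C may release some ubiquitin, especially in alkaline sample buffer, and any protein stripped completely will run below your excised region. The surviving esters then spend a night at 37 °C in bicarbonate at around pH 8, which tends to drift upwards. Once trypsin has acted, the remnant's free amino group also offers a route to loss by cyclisation.

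I cannot say what fraction would survive, but with low-nanogram yields even partial loss could put real sites below detection. You could obtain a convincing, lysine-dominated list with no warning from your controls, and no material left to repeat it.

I would not commit the pellets yet, because the risk of selectively erasing serine and threonine sites is substantial. Move to a cooler, mildly acidic to neutral elution and a shorter digest near pH 7. First take defined serine-, threonine- and lysine-linked ubiquitin conjugates through that workflow in expendable lysate at realistic amounts, and start the series once all three remnants are recovered and localised.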